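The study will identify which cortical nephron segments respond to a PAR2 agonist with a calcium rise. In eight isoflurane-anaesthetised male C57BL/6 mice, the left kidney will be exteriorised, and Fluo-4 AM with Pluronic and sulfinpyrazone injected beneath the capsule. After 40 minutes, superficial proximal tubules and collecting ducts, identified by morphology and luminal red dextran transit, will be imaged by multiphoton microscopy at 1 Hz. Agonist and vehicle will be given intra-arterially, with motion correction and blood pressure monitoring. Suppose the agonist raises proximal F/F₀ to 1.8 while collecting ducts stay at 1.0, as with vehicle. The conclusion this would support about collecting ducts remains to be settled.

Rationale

A collecting duct trace that stays at 1.0 shows that fluorescence in that region did not change. Reading it as an absence of calcium signalling requires that the agonist arrived, that the recording could catch a response, and that the fluorescence came from working indicator inside duct cells.

Delivery is a minor concern. The proximal rise suggests that agonist reached the cortex, and superficial ducts lie among the same peritubular capillaries. Timing is also adequate, since receptor-driven calcium transients generally last several seconds or longer and would be sampled repeatedly at 1 Hz. Movement or a fall in blood pressure could distort fluorescence, but both are tracked, and neither would plausibly cancel a real rise exactly across eight animals.

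Indicator loading is harder to dismiss. Fluo-4 AM must spread from beneath the capsule, enter cells, be cleaved and remain there, and these steps differ between segments. Proximal cells are abundant at the surface and rich in esterases, so their success says little about their neighbours. Sulfinpyrazone slows dye export but cannot ensure entry. Because Fluo-4 is dim at resting calcium, an unloaded duct could look much like a loaded, quiet one, and autofluorescence or stray signal divided by its own baseline gives 1.0 just as well. Vehicle would be flat in either case, while dextran transit establishes only the identity and patency of the tubule. Nothing in the design shows that these ducts can report a calcium rise, and this gap bears directly on the aim of assigning responses to segments.

The result would therefore support a proximal response while leaving collecting duct responsiveness undetermined. Poor loading is a substantial risk, though unproven. Each experiment will end with subcapsular ionomycin while the same ducts are imaged at unchanged settings, and only ducts that clearly brighten will be scored. If those ducts were flat with agonist, it can be concluded with reasonable confidence that superficial collecting ducts show no detectable calcium response at this dose.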